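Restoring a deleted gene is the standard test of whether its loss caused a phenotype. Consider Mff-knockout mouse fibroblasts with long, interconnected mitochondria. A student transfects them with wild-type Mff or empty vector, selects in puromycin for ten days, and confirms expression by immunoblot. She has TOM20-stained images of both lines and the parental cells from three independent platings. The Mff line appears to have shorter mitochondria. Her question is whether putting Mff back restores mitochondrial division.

A verdict drawn from a few striking images could mistake variation between cells for rescue, so the student should quantify shape. Her selected line is suitable for this job.

Such lines can mislead when the endpoint is acute MAVS-dependent IFN-β induction. Stably expressed wild-type Mff can become excessively phosphorylated at its AMPK site, serine 146, and fail to support signaling even while mitochondria divide. That experiment calls for transient wild-type Mff or stable S146A, together with a phosphorylation check. Here, however, the endpoint is division itself, which phosphorylated Mff promotes. She has no reason to change constructs.

She should code the images to hide their identity and classify each cell's network as elongated, intermediate or fragmented, using criteria fixed beforehand. She then calculates the fraction in each class for each plating and compares the lines, treating platings as replicates. If Mff shifts the distribution toward the parental pattern and empty vector does not, she can report that fission is rescued.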